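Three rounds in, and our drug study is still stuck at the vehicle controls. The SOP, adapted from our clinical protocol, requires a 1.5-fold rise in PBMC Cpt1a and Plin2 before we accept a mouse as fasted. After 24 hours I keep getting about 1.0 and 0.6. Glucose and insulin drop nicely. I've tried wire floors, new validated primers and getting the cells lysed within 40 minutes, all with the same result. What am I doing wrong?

Probably nothing. Falling glucose and insulin show that your mice are fasting, and you've addressed the main technical suspects. The likeliest fault is the acceptance criterion. These PPARα targets rise in fasting human PBMCs, but in mice at 24 hours, Cpt1a tends to stay flat and Plin2 to fall. Fasting also depletes circulating monocytes in mice, which could lower bulk Plin2. An unstable reference gene is a less likely contributor.

Rather than run a fourth identical round, I would do the following:

1. Ask whether the 1.5-fold threshold was ever validated in mice. If it wasn't, your three rounds support amending it.
2. Run Srebf1, Insig1 and Scd1 on leftover cDNA. Expect all three to fall across the group, as lower insulin turns down the SREBP-1 pathway. This varies between labs, so confirm it in your mice before setting cutoffs.
3. Check reference Cq values at equal input. If they shift by more than about half a cycle with fasting, renormalise to two stable genes.
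4. Run Ccr2 and Ly6c2 too. A fall that tracks Plin2 points to cell composition.
5. Pilot replacement criteria in six fed and six fasted mice at the same time of day. Reasonable starting points are blood beta-hydroxybutyrate rising to around 1 mM and weight loss of at least 8%, within your welfare limit, alongside lower glucose.

If the SOP must include transcripts, use the three SREBP-1 genes once confirmed. Failing that, validate liver Cpt1a and Plin2 at necropsy, where fasting induction is well established. Get the amendment approved before dosing, and if the drug could alter ketones, glucose or these transcripts, qualify each run on its vehicle controls.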